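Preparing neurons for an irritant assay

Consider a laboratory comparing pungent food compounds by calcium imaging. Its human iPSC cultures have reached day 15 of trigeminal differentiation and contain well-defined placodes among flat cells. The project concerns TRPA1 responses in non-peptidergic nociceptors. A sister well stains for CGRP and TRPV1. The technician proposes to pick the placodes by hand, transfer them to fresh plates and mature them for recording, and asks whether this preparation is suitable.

The subtype that a trigeminal placode produces depends on which cells accompany it at replating. Surrounding flat cells appear to maintain peptidergic identity, and placodes separated from them lose CGRP. Picking therefore undermines experiments on CGRP release, which call for dissociating and reseeding the whole culture.

This laboratory, however, wants non-peptidergic nociceptors, and picking yields that population. The technician should proceed as proposed. Carrying the flat cells along would favor the wrong subtype.

After picking and maturation, confirm identity by staining alongside a neuronal marker. Persistent RUNX1 and RET without CGRP is the desired pattern. The staining in the sister well is no reason to change course, because early CGRP and TRPV1 occur on the way to either fate.

Before testing the food compounds, apply a reference TRPA1 agonist. A little under half of the neurons can be expected to respond, although that estimate has limited support and should be checked in the line at hand. Sparse capsaicin responses are normal in this preparation.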